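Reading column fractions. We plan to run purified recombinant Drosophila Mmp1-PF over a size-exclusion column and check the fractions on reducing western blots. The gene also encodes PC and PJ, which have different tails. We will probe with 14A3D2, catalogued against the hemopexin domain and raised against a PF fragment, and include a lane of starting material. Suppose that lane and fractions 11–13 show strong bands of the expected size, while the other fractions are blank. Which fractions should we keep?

1. Check which isoforms the sample contains. A shared-domain label can mislead when the immunogen extends into an alternatively spliced tail, and 14A3D2 does miss PJ. This preparation contains only PF, which it is known to detect, so no alignment or isoform testing is needed.
2. Use the starting material as the positive control, because its band shows that the blot worked.
3. Read the blank lanes normally, as containing little or no PF, since there is no other isoform to overlook.
4. Pool fractions 11–13, because they hold the detectable protein.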